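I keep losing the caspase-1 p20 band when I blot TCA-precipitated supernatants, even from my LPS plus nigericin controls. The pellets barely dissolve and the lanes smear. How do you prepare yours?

Stubborn pellets and smearing most likely mean too much serum protein, compounded by residual TCA or overdrying. I'd stimulate without serum and switch to methanol/chloroform.

1. Prime a million macrophages per well in a 12-well plate, rinse, and add 10 µM nigericin in 500 µl Opti-MEM for 45 to 60 minutes.
2. Clear the supernatant of cells, add 500 µl methanol and 125 µl chloroform, vortex and spin at 13,000 g for five minutes.
3. Discard the upper phase, keeping the protein interface. Add 500 µl methanol and spin again.
4. Remove the liquid, air dry for five minutes, and dissolve in 30 µl reducing sample buffer at 95°C.
5. Run a 15% gel and transfer to 0.2 µm PVDF, about an hour at 100 V in a cooled tank.

If you stay with TCA, wash twice with cold acetone and dry only briefly. Yellow sample buffer means leftover acid, so add 1 M Tris base a microlitre at a time until it turns blue.

Should clean lanes still lack p20, check that your antibody recognises the cleaved form in your species, and confirm activation by LDH or IL-1β release. The fallback is to skip precipitation: stimulate in a minimal volume and lyse cells and medium together with concentrated sample buffer, which shows total cleavage.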